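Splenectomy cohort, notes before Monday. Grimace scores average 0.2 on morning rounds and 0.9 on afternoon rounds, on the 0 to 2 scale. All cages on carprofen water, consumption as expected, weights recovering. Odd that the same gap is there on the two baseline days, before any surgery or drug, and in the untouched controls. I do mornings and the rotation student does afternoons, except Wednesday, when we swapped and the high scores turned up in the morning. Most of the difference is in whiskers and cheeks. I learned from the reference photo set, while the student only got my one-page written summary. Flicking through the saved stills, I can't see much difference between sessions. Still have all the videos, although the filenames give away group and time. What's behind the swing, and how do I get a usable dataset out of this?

The swing is almost certainly a scorer difference. It predates surgery and drug, appears in controls, and followed the student on Wednesday. We trained differently, and whiskers and cheeks are the hardest features to judge from words alone. The mice could be reacting to the student, but the similar stills argue against that.

The videos should rescue the dataset. I'll have a colleague pull three to five clear frames per mouse per session at fixed intervals, skipping sleep and grooming, then assign random filenames, crop out cage cards and timestamps, and keep the key.

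On Monday, the student and I will go through the reference photos together, then independently score about 30 practice frames spanning the scale, aiming for an absolute-agreement ICC of at least 0.8. I could be scoring low, too. Then we'll both score the whole shuffled set and average to one value per mouse per session. If whiskers and cheeks still disagree, I'll drop them throughout, deciding before unblinding and reporting the change. Simply subtracting 0.7 won't do, since the gap may vary with pain.

If the gap survives blind scoring in the student's sessions, I'll include handler in the model and film with nobody in the room from now on. Meanwhile, intake and weights give me no reason to change the carprofen.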